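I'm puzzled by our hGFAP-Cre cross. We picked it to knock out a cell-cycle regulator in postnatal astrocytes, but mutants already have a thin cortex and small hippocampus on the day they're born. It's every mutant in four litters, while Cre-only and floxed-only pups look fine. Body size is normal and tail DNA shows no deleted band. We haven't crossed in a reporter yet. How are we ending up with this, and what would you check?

The likeliest explanation is that hGFAP-Cre is deleting in embryonic neural progenitors. The commonly used line is active in radial glia by about E13.5, and these produce most cortical and hippocampal neurons as well as astrocytes. Losing a cell-cycle regulator there could readily shrink both structures by birth. Your normal Cre-only pups argue against Cre toxicity, and the clean tail DNA argues against germline deletion.

The quickest check is deletion PCR on newborn cortex, where a strong band would fit widespread early recombination. Then stain for your protein with PAX6 at E14.5 to E15.5, looking for loss in the ventricular zone. An EdU pulse an hour before collection, plus cleaved caspase-3 staining, will help separate reduced proliferation from cell death. Crossing the driver to Ai14 takes only one generation and should show labeled neurons as well as glia.

For the postnatal astrocyte question, I'd switch to Aldh1l1-CreERT2 and give tamoxifen around P2 to P4, since cortical astrocytes divide mostly in the first two weeks. Pilot the dose with a reporter and include tamoxifen-treated controls, as it can affect pup growth. Expect some recombination in postnatal neural stem cells too.

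If breeding is too slow, neonatal AAV with GfaABC1D-driven Cre in your floxed mice is an alternative, but check carefully for neuronal leak.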